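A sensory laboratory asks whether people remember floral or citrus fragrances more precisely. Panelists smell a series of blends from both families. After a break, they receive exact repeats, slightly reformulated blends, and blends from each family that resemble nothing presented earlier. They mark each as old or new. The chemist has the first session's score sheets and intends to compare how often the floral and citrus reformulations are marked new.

Consider how an answer arises, ignoring guessing at first. A reformulation brings its original to mind with probability r. Given retrieval, the panelist notices the change with probability d. Both noticing and failing to retrieve produce "new," so:

P(new | reformulation) = rd + (1 − r) = 1 − r(1 − d).

Rejections therefore rise as retrieval worsens, and the more forgettable family can win. Subtracting "new" responses to repeats cancels this only if reformulations cue their originals as well as repeats do.

Now offer "similar," defined for everyone as resembling an earlier blend without being identical. Ideally, the routes separate:

P(similar) = rd, P(old) = r(1 − d), and P(new) = 1 − r.

Panelists also say "similar" without remembering anything. Unrelated blends estimate that tendency, giving:

Discrimination = P(similar | reformulation) − P(similar | unrelated blend).

Collect three-option responses, calculate this for each panelist and family, and compare families within panelists. Score recognition separately as P(old | repeat) − P(old | unrelated blend).

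This model is idealized, and the supporting evidence concerns pictures. Check whether exact repeats often attract "similar," which would suggest that panelists are using it to express uncertainty.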